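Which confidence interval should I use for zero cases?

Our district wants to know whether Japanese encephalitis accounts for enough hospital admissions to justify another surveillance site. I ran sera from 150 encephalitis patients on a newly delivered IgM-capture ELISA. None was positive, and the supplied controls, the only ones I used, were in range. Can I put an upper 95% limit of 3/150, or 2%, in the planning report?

Best answer: That 2% ceiling could dismiss a common disease, because it assumes your assay detected cases. Ignoring false positives, apparent prevalence equals true prevalence times sensitivity, so a dead assay yields zero anywhere. Some kits use biotinylated IgM controls, which develop color even after the antigen or detection antibody fails.

Repeat the plates with negative serum and an independently confirmed, preferably weak, Japanese encephalitis IgM serum. Count negatives only from runs where that serum reads positive. If it fails, use another validated assay. Calculate your interval after that.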